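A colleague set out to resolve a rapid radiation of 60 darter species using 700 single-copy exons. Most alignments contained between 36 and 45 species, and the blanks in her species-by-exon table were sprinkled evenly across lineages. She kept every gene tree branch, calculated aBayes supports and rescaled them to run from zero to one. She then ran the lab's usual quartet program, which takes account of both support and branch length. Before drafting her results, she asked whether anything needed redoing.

The analysis can stand. Her procedure is hybrid weighted ASTRAL, and its suitability depends on how many species each gene lacks and where those gaps fall.

Concern would be justified if a typical exon had lost around four fifths of the species or more, in a scattered pattern. The weighted program can then be less accurate than plain ASTRAL-III, and a reviewer should request Asteroid, unweighted ASTER and ASTRAL-III together. Exons recovered only within certain clades would be a reason to request support-weighted ASTRID.

Her alignments, however, retain 36 to 45 of 60 species, so only 25–40% are absent, and the blanks show no lineage structure. At that coverage, discounting doubtful quartets generally yields a better tree than counting them all equally. Her preparation was also right. Weak branches should stay in a weighted analysis, and converting each aBayes value s to (3s − 1)/2 gives an uninformative branch a support of zero. She should go ahead and write up the tree she has.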